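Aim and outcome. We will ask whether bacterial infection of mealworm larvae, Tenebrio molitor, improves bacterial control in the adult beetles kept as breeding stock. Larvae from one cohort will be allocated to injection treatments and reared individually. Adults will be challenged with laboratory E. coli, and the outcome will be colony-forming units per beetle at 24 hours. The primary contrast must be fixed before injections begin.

The primary contrast will be live E. coli versus sterile broth, within each sex. The same culture, heat-killed, will supply a secondary contrast. This ordering comes from Anopheles gambiae, where heated E. coli leaves adult loads nearly unchanged although live cells reduce them by some 60–80%. Beetles may respond differently, but a null result from killed cells alone could not exclude an effect of infection. We will accept killed cells for later work only if both preparations reduce loads similarly relative to broth. Our conclusion about infection will come from the live arm.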